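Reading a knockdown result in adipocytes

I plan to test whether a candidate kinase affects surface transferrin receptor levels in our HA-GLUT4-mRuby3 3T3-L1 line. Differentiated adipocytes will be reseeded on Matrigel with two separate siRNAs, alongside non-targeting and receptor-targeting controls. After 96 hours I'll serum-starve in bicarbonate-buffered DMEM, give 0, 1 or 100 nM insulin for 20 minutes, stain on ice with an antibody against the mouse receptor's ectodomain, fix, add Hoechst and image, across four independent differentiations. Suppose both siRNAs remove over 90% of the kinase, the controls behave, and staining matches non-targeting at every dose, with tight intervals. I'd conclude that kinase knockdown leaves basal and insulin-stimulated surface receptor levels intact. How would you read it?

A flat result is only informative if the assay could have shown a difference, so let's trace what the antibody sees. It binds the receptor's ectodomain on intact, chilled cells before fixation. Trafficking is largely stopped and the internal pool is inaccessible, so the signal should represent surface receptor. The antibody matches the mouse origin of 3T3-L1 cells, and the receptor-targeting siRNA shows that staining is specific and can fall.

Could the engineered line interfere? The HA tag and mRuby3 are on GLUT4, while we are measuring endogenous transferrin receptor. Reporter expression might influence endosomal traffic, but it is shared across conditions, and our claim concerns this line. Bicarbonate-buffered medium would drift alkaline outside a CO2 incubator, but nothing suggests that handling here, and well-behaved controls argue against a serious disturbance.

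We should also consider whether an insulin effect could be hidden. Transferrin receptor usually responds less strongly than GLUT4, so noisy measurements might miss a partial defect. Here the intervals are tight, and I take the controls behaving to include the expected insulin response. The 1 nM dose covers a change in sensitivity that 100 nM could mask, while the unstimulated wells cover basal levels.

That leaves the reach of the conclusion. Residual kinase might be enough to do the job, or a related enzyme might compensate over 96 hours. Matched changes in internalization and recycling could also leave surface levels steady. These possibilities would matter if we claimed that the kinase has no role in trafficking, but we are claiming only that knockdown leaves surface levels intact, with two separate siRNAs each removing over 90%.

I would go ahead as planned and accept that reading with good confidence. The risk of having missed a meaningful change in basal or insulin-stimulated surface receptor, in these cells and at this time point, looks low.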